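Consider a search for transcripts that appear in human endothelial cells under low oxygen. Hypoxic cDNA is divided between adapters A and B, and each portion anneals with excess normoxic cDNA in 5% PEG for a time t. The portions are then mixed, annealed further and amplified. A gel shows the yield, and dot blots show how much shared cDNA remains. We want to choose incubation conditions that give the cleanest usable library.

Single strands reassociate according to dC/dt = −kC², so an abundant fragment's concentration C approaches 1/(kt).

Only A–B hybrids amplify exponentially. They form after mixing, at an initial rate proportional to k₂C², or k₂/(kt)², where k and k₂ are the effective rate constants before and after mixing.

Thus, tripling t cuts that rate about ninefold. The decline is smooth, but detection has a floor, so beyond roughly 18 hours the library can disappear.

Increasing t therefore requires increasing k₂, which crowding achieves. Follow a 45-hour first step with 24 hours at 15% PEG, without remelting.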